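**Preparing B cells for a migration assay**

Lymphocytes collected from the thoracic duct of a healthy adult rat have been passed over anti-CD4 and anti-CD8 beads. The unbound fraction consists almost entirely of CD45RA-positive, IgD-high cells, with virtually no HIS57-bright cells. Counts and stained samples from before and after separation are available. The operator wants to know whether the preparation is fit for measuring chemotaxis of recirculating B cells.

A hasty verdict that the beads had stripped out a B-cell subset would waste a good preparation. That concern belongs to rat spleen, where most marginal zone B cells bear CD4, nearly half as strongly as T cells. Their staining predicts that anti-CD4 beads would capture many of them and let follicular cells pass.

This sample is thoracic duct lymph. Rat marginal zone B cells reside in the spleen and do not normally recirculate, so there were essentially none to lose. Lymph B cells are overwhelmingly of the follicular type, and an IgD-high product lacking HIS57-bright cells is the expected result.

Keep the cocktail and finish the routine checks.

1. Confirm viability, and stain an aliquot for CD3 to detect leftover T cells.
2. Multiply total live cells by the B-cell fraction before and after separation, and divide output by input to obtain recovery.
3. If recovery is poor, look for clumping or incomplete washing of the column.

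When these checks are satisfactory, resuspend the cells in assay medium and proceed with chemotaxis.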